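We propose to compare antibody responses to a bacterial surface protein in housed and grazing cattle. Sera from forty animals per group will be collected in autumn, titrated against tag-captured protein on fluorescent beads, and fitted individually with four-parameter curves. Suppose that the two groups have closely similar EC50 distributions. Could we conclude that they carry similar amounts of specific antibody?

My concern is that every animal supplies its own yardstick, since its EC50 is the halfway point to its own top signal. When measurements are scaled in that way, differences in overall size vanish before the statistics begin. Two curves can share a midpoint although one stands a hundred times higher.

Polyclonal plasma tested on viral antigen beads can show plateaus that differ by orders of magnitude. The cause is unknown and the evidence comes from one assay format, so I can only suspect the same of cattle sera and a bacterial protein. If it holds, however, one group could have much lower curves with unchanged midpoints, and you would report a real difference as no difference.

Matching EC50s would therefore not be enough. A signal on the flat part of its own curve can still reflect antibody level, and EC50 throws it away. Please add a pilot with weak to strong sera, using eight fourfold dilutions from 1/25 and antigen-free beads in each well. Overlay the curves without rescaling. If they reach one plateau and differ mainly sideways, your analysis is reasonable. If heights vary widely, do not force a common top. Subtract the empty-bead signal, compare the groups by area under the curve across one fixed log-dilution range, and check that this readout ranks the pilot sera as an independent quantitative assay does.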